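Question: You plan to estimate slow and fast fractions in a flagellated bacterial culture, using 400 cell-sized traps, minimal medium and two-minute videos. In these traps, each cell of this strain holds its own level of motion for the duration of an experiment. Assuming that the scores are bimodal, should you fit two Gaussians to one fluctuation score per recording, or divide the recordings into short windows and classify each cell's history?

Model answer: Summarising a whole record is risky when an individual may occupy different states at different times. Tightly trapped bacteria often do, and capable swimmers filmed during slow spells then swell the apparent slow population. That error requires cells to move between levels.

These cells each keep to one level. Every window would therefore give the same classification as the full trace, apart from extra noise, and the share of time spent slow would equal the share of cells that are slow.

Use one score per recording. Divide each trace's intensity standard deviation by that of an empty trap, fit two Gaussians, and report their weights as the slow and fast fractions under confinement, with uncertainty from resampling cultures and cells.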